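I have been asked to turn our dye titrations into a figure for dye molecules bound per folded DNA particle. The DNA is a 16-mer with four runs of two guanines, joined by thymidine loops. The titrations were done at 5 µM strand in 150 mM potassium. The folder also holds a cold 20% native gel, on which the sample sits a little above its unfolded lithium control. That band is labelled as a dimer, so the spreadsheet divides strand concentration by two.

That division could double my answer wrongly. Loop topology alone can put a two-tetrad monomer behind its unfolded strand, among the multimers, so I need an independent strand count. I will look for several imino peaks above 12.0 ppm, immediate loss of all imino signals in D2O, and matching heating and cooling curves near 5 µM. Together, these would support a monomer. I will also dilute DNA and potassium tenfold, separately, because monomer peaks gain relative intensity. Dimers in a concentrated NMR tube may be negligible in our titrations, so the divisor must describe 5 µM.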